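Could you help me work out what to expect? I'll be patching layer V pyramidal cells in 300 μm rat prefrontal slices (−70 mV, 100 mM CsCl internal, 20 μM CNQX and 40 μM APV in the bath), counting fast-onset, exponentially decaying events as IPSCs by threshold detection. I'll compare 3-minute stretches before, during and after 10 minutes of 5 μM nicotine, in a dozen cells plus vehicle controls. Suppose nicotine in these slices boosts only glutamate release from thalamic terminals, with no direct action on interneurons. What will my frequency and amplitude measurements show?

With 100 mM CsCl inside, chloride reverses near 0 mV, so GABA-A currents at −70 mV are inward and often tens of picoamps or more. CNQX blocks AMPA and kainate receptors, and APV blocks NMDA receptors, throughout the slice. That removes both fast excitation of your recorded cell and the synaptic drive from thalamic terminals onto interneurons.

Because EPSCs would also be inward, it is reasonable to ask whether extra glutamate release could produce events that you count as IPSCs. It would need to overcome the block, but 20 μM CNQX reduces spontaneous AMPA currents to well below a normal detection threshold, and more frequent release does little to change that. NMDA currents face both APV and voltage-dependent magnesium block. Noise crossings should be uncommon with your shape criteria and similar across all three periods, so neither source should create a nicotine effect.

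You should therefore see essentially no change in IPSC frequency or amplitude. Nicotine will release more glutamate, but that glutamate cannot recruit interneurons through the blocked receptors, and under your assumption nicotine has no direct route to them. The events you record will be ongoing GABA release from intrinsically active interneurons and spontaneous vesicle fusion.

Across the dozen cells, both measures should stay near 100% of baseline during nicotine and washout, with overlapping amplitude and interval distributions and only the scatter or drift also seen in the vehicle controls.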